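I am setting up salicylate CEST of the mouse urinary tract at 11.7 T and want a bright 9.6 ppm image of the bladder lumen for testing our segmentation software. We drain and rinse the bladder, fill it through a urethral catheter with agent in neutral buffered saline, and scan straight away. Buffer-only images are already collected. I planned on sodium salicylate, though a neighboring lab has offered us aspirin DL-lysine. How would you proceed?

Stay with your plan. Aspirin can outperform salicylate after intravenous dosing, when blood and liver rapidly activate it and transport to the kidney appears to limit the signal. Your catheter puts the agent directly into the space being imaged, bypassing both processes. You therefore control the concentration already, and aspirin would be mostly unconverted during the scan.

Instill sodium salicylate, check B0, and divide the signal saturated at +9.6 ppm by the unsaturated signal. Subtract that ratio from one, then remove the corresponding buffer-only baseline.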